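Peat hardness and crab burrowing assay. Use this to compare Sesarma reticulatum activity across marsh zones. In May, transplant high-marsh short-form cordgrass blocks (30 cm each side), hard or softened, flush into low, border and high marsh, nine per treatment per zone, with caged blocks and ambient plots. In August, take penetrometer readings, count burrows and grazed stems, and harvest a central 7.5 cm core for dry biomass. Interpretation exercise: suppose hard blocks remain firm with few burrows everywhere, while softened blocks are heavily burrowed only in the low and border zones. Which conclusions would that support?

Using blocks from one source separates substrate condition from tidal position. Cutting and transplanting affect both treatments, and flush placement limits exposed faces. Seams could offer crabs an entry, but hard blocks have seams too and remain little burrowed, so these cannot readily explain the contrast.

Softening may do more than reduce hardness. Depending on the method, it could leave holes or injure roots. Artificial holes counted as burrows would also appear in the high marsh, which argues against that explanation. Root injury could alter food quality, although easier digging is the simpler explanation for heavy burrowing. Injury matters much more for biomass, which could fall without any grazing.

Tidal position could also change the blocks themselves. Softened peat might drain and firm up in the high marsh, and the August penetrometer readings will show whether it has approached the hard treatment.

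The pattern supports the conclusion that hard peat limits burrowing in the low and border zones. Provided the softened high-marsh blocks stayed soft, it also shows that softness alone is insufficient there. Some other limit, such as crab scarcity, desiccation or predation, must operate, though this design does not identify which. Few burrows in hard blocks therefore do not imply few crabs. Conclusions about feeding require the grazed-stem counts, and attributing biomass loss to crabs requires caged and uncaged blocks given the same softening treatment.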